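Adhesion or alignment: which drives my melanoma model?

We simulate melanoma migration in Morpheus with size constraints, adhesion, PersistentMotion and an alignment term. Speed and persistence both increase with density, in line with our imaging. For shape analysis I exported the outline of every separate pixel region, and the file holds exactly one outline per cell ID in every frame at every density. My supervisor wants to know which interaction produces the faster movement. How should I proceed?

Remove one interaction at a time and rerun the full density series. Make one version without alignment, one without preferential cell adhesion, and one without either, leaving the remaining settings alone. Comparing these with your present runs will show whether the rise needs one term or both.

Your present runs are a sound baseline. Persistent Potts cells can gain false speed when they fragment and move through one another, which would call for repeating everything with connectivity enforced. However, a fragmented cell would leave several outlines under its ID. You have one throughout, even at the highest density, so your cells already stay intact and you can read the trend normally.

Process each version as follows.

1. Set cell numbers from the densities observed in your imaged fields, and drop the frames recorded before the simulation settles. Keep the same exports, so that you have shapes for the new versions as well.

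2. Obtain speeds from displacements over something like 50 Monte Carlo steps, so that flickering edges do not count as travel.

3. Obtain persistence from the directional autocorrelation, C(τ) = ⟨e(t)·e(t+τ)⟩, with e the unit vector along each displacement. Fit φ·exp(−τ/τp) to the nonzero lags and inspect the result before using τp.

4. Plot speed and τp against density beside the imaging data. Add cluster sizes and neighbour alignment, bearing in mind that small streams appear in many models and rarely distinguish between them.

5. See whether your conclusion holds at other reasonable propulsion strengths and contact energies.

If only the removal of alignment flattens the curves, alignment is your driver, and the same reasoning applies to adhesion. If either removal flattens them, both are needed. If the rise survives losing both, test the remaining ingredients. Describe the outcome as a sufficient mechanism, since simulations cannot exclude soluble signalling between the real cells.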